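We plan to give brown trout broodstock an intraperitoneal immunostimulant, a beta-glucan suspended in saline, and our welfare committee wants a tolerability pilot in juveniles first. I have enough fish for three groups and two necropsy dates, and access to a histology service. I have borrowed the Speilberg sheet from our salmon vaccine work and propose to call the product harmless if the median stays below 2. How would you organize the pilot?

Change the pass criterion first, because a product could meet it and still irritate the abdomen. Your sheet is essentially an adhesion scale, with pigment reserved for grades 5–6. Oil-free vaccines can cause pigmentation or fluid buildup in rainbow trout that score low on it. Support for extending this to glucan in brown trout is slight, so let your controls settle the matter.

1. Allocate fish to glucan, saline and no injection, and examine them at roughly three and ten weeks.
2. Write down any distension before making the incision, then note fluid and residual product separately.
3. Most importantly, score pigment apart from adhesions, each as 0 (none), 1 (single), 2 (moderate) or 3 (extensive). Expose the fat where the dose went in.
4. Submit that area, anterior kidney, spleen, liver and heart, however normal they seem, for hematoxylin and eosin and for martius scarlet blue, which reveals fibrin.
5. Compare groups by date using Kruskal–Wallis followed by Dunn's test, and show the committee affected/examined counts for each finding.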